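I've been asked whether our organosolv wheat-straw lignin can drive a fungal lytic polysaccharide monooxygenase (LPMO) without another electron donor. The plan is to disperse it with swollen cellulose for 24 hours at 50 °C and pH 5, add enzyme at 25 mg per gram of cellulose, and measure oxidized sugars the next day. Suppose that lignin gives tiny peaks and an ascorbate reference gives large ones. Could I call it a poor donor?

I notice that I would be judging a material only after it had stood in a mixture for a day. Chemistry doesn't wait for my official start time. Cell biologists meet this when keto isoleucine depletes riboflavin in medium before the cells go in, apparently by hastening its breakdown, so the cells get less than the recipe promises.

My enzyme would be the latecomer, like those cells. I'd have guessed that soaking helps by releasing electron-carrying phenolics, yet this very treatment can lower the yield with nothing discarded. Whether lignin or cellulose changes is unknown. Ascorbate normally gives more anyway, so I could end up dismissing a serviceable lignin.

Before concluding anything, I need fresh lignin, cellulose and enzyme added together. I'll use 10 mg/mL lignin, weighed dry, with 2% cellulose, and skip any washing, since soaked and washed lignin can be nearly inactive. Other groups don't consistently find the penalty, so I'll run the original schedule alongside, both in triplicate with 24 hours of enzyme. Only if fresh assembly also barely exceeds the no-enzyme and no-donor blanks will I call this lignin a poor donor for our enzyme.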